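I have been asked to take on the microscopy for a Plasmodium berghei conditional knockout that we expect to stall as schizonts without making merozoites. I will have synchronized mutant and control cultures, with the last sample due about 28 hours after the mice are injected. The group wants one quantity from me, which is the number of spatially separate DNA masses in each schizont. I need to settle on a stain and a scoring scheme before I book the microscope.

Most people would reach for Hoechst and count the bright spots, so I should consider whether anything speaks against that here.

It does mislead when the spots are reported as nuclei. In arrested P. berghei pbsip2 knockout schizonts, over a third can have more than ten Hoechst foci while only a few percent have that many nuclei by Giemsa. If I had to say whether the final nuclear division took place, I would need both counts and, where they disagreed, a view of the nuclear envelope.

But my job is to count separate DNA masses. Two masses are still two whether they lie in one envelope or in two, so Hoechst measures just what the group wants.

I will stain with Hoechst 33342 at 1 µg/ml in PBS for ten minutes at 37°C. I will score coded samples in bins of 2–5, 6–10 and more than 10, starting with 100 schizonts per condition in each of three independent experiments. I am going ahead with Hoechst alone, and the axis will read "Hoechst foci per schizont."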